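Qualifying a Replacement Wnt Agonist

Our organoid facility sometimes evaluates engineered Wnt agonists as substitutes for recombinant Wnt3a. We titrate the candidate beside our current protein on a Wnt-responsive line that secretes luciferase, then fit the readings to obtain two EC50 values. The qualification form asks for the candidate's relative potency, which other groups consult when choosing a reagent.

1. Read complete titrations at an early and a late time under the same conditions. Dividing EC50 values from one harvest can mislead, because reporter accumulates and a slower protein may still be gaining apparent potency. Tight replicates cannot expose this.

2. Allow for a 100-fold shift and verify both early plateaus, since truncated curves give unreliable midpoints. This margin is a precaution drawn from limited evidence in another pathway.

3. Calculate R = EC50(Wnt3a)/EC50(candidate) at each harvest. Test log[R(late)/R(early)] against zero over independent runs to separate drift from noise. If R drifts, add harvests to look for a plateau.

4. Blot for LRP6 phosphorylation over the first several hours, normalized to a loading control. Use each protein's EC80 and note its source time, because equal concentrations would confuse strength with speed. A lag alone identifies no mechanism.

5. Enter one ratio and its window only if R is stable. Otherwise, list all ratios with their times. If only one harvest exists, warn users that other times could give a very different figure.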